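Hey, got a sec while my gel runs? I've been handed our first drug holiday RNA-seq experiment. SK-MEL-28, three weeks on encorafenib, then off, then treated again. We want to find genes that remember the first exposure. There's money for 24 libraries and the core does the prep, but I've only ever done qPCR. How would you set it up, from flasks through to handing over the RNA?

I'd run six conditions in four independent replicates: naive, naive plus 24 hours of encorafenib, three weeks treated, holiday, holiday plus 24 hours of rechallenge, and continuously treated. Carry naive cells in DMSO and harvest them with the holiday groups. Memory genes stay altered after the holiday or respond differently to rechallenge.

Pilot the dose first, starting around 100 nM, and try a two-week holiday, checking that growth and DUSP6 expression recover. BRAF inhibition may outlast washout and mimic memory, so also blot phospho-MEK and total MEK on holiday days 1, 7 and 14 beside naive and on-drug cells. Extend the holiday only if needed, since memory can fade. Refresh drug every three days and seed spare treated flasks, since yields drop.

Harvest at similar confluence, 24 hours after feeding. Lyse directly, freeze at −80°C, then column-purify with DNase, mixing conditions across extraction batches.

Aim for 500 ng with RIN above 8, and request stranded poly(A) libraries, prepared together, at 30 million reads each.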